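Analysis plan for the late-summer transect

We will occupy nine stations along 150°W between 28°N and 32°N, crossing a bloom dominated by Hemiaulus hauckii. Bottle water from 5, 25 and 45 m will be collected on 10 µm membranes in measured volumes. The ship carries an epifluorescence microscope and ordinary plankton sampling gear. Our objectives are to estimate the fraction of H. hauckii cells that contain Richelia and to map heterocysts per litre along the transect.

Rationale. Host abundance and symbiont content will come from separate preparations. In this region, Richelia in H. hauckii can emit the same red as host chloroplasts and be obscured by optical interference from the membrane. A conventional count of orange trichomes could therefore return zero where nearly every host is occupied.

Host abundance. We will enumerate hosts by species on the membranes and divide by the volume examined. Orange Richelia in other hosts will be counted there too, but will not be taken as evidence that symbionts in H. hauckii are detectable.

Symbiont content. Gentle net tows at every station will supply living material for immediate examination in seawater on glass. We will count selected cells from many chains, crush them lightly under the coverslip and tease out their contents, because intact cells reveal symbionts inconsistently. Under epifluorescence that transmits red emission, any trichome with a terminal heterocyst will make its host positive. Colour and heterocyst number will be logged. A negative will require dispersed contents, and unreadable cells will be reported separately.

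Estimation. Prevalence, P, will be positive hosts divided by scored hosts. With H as hosts per litre from bottles and M as mean heterocysts per positive host, heterocysts per litre will be H × P × M. Tows will contribute only P and M. Near-universal occupancy and roughly two heterocysts per host will serve as plausibility checks and will never replace local values. Uncertainty will be estimated from variation among chains and tows.

Quality control. At the first station and each change of water mass, we will compare membranes, intact cells and crushed cells. Direct counts will be accepted where symbionts are orange and all three agree.

Limitations. Applying tow ratios to bottles assumes that they are uniform with depth. The approach rests on field observations from one region, which is why we will verify it locally. We will not infer nitrogen fixation rates from presence.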